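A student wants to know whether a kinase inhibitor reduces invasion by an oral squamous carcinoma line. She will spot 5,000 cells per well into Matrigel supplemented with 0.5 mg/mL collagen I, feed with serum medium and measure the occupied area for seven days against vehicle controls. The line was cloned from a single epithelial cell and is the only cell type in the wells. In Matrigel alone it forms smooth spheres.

Question 1. When does adding collagen endanger a week-long invasion assay?

Answer. It does so when dense tumour cultures contain fibroblasts, which pull on the fibres and can destroy the gel in about five days. Those cultures need pure Matrigel, with invasion driven by the medium.

Question 2. Does that apply here?

Answer. No. Her wells contain only a cloned epithelial line, so there are no fibroblasts to contract the gel.

Question 3. How should she proceed?

Answer. She should keep the collagen and serum medium, and compare invaded area between inhibitor and vehicle wells as planned.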